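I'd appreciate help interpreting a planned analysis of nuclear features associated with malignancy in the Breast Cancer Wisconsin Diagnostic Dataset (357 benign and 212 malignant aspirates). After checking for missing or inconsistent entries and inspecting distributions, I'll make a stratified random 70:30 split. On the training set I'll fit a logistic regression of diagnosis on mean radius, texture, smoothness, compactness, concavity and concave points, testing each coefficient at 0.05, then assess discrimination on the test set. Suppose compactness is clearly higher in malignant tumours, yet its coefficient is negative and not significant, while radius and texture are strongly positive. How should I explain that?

The higher compactness of malignant tumours is a marginal comparison, whereas its coefficient compares tumours with the other five features held constant. Compactness, concavity and concave points all describe irregularity of the same outline and are strongly correlated, leaving little independent variation from which to estimate that coefficient.

A few atypical tumours could tip its sign. However, with about 400 training cases, including roughly 150 malignancies, they would need extreme influence to conceal a strong positive effect. Overlap among predictors already explains the pattern, and flipping a nonsignificant coefficient would not change the interpretation.

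Preparation also affects shape. Smearing can flatten nuclei, fixation can shrink them, staining affects the visible edge, and boundary tracing smooths indentations. These effects would have to obscure compactness selectively to explain the result, which is unlikely when it still clearly separates the diagnoses.

The appropriate explanation is that compactness is associated with malignancy on its own, but shows no detectable additional association after adjustment for correlated nuclear features, whereas radius and texture contribute independent information. The negative sign is not evidence of protection. Reporting unadjusted and adjusted odds ratios per standard deviation, with confidence intervals and predictor correlations, will make this clear. The overlap need not harm test-set discrimination.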